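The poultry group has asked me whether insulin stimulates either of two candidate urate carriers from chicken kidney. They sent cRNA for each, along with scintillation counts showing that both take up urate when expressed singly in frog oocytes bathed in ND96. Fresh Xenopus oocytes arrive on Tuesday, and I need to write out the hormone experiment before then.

Above all, I will take K⁺ out of both the insulin and uptake solutions, replacing the KCl with 2 mM extra NaCl. I am relying on the oocytes' native receptor, so normal ND96 could bury a severalfold effect or favor the wrong carrier. I will run both buffers, each with untreated and water-injected controls. Since the two baselines may move differently, I want background-corrected differences beside my fold changes. Whether chicken carriers respond is still open, and even a clear increase here would not tell me its size in a hen.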